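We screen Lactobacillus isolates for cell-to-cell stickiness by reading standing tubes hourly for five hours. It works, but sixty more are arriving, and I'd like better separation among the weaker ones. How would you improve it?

I'd keep the settling assay, but replace the hourly sampling with readings at 0, 2, 5 and 24 hours. The late reading gives weak aggregators time to separate, while the early ones still rank the strong ones.

Harvest at the same growth stage, wash twice in PBS and adjust to an OD600 of about 0.6, keeping pH, volume and temperature constant. Stand the suspensions in capped cuvettes and read them directly, which saves pipetting and avoids disturbing them. Calculate percentage aggregation as 100 × (1 − ODt/OD0). Remix and read again at the end, because a failure to recover the starting OD flags lysis or persistent clumps.

Run about twenty isolates per batch, with three independent cultures each and the same strong and nonaggregating references every time. Try a few of your existing weak isolates first to choose the best endpoint, since even single cells settle overnight.

If handling is the main limit, use deep-well plates, with one plate per time point, and transfer samples from a fixed depth for reading. Reading the settling plate directly works poorly because sunken cells stay in the light path.

For weak isolates that still overlap, measure the fraction of cells in clumps by microscopy or flow cytometry. Settling can also miss cells that stick only when packed. To check, pellet matched suspensions, roll the tubes gently without resuspending, and follow the liquid's OD for two hours. Slower clouding suggests more cohesion. Pilot this on a few isolates and score it separately, since differences in shape and packing could confound the ranking.

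Look at your best hits under the microscope anyway, as long chains settle quickly without being sticky.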